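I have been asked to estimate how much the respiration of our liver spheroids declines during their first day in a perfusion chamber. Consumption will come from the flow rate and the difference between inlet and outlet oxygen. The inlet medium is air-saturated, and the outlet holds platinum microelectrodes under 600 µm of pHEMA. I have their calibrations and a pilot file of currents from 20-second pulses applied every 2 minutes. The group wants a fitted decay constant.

My fit depends on the outlet sensors keeping their sensitivity, and on this schedule they may not. Repeated pulsing under thick pHEMA can enlarge the current by more than half in a day. I would read that as more oxygen leaving the chamber and report a decline in respiration that the electrodes had created. Giving oxygen time to diffuse back does not ensure stability, so I need to cap the pulse count.

The cap is the tolerable drift divided by the gain per pulse. Taking roughly 0.1% per pulse and allowing 3%, I get 30 pulses, against the 720 we now apply daily. I will request a new run with hourly readings.

That gain is only a rough guide. I will check it over a full day on at least three sensors in protein-free buffer at fixed oxygen and temperature, dividing the percentage rise by the number of pulses. Protein lowers sensitivity, so our medium needs a separate, sparsely pulsed check.

I cannot reliably rescue the pilot with one correction, because heavily pulsed sensors drift apart.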